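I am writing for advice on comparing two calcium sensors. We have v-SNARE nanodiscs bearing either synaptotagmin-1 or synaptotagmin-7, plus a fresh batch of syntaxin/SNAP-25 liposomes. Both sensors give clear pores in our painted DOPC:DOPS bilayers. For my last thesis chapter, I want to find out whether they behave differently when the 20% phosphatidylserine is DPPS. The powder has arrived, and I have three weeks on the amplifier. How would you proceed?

Change how you build the membrane first. Decane will not dissolve enough DPPS for dependable painting, and staying with DOPS would leave saturated chains untested.

Spend the first week learning to load the lipids from water. Suspend 9.4 mg of DOPC and 2.3 mg of DPPS in 0.5 mL. For each cup, stir 1 µL of your liposomes into 5 µL of suspension and leave it on the horizontal aperture under vacuum for one hour. Mount straight away, rehydrate with trans buffer and press down on the cup to open the clogged hole. After filling cis, sweep a brush dipped in decane alone across it. Perfuse cis, and add nanodiscs once capacitance shows thinning and the trace is quiet.

Use the remaining weeks to record both sensors in DPPS and identically prepared DOPS. At 0.5 mM free calcium, expect synaptotagmin-1 to respond only in DOPS, whereas synaptotagmin-7 should remain responsive in DPPS. That pattern supports incorporation, though only indirectly. Avoid adding cholesterol for stability, since about 25% removes the insertion barrier that DPPS creates.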